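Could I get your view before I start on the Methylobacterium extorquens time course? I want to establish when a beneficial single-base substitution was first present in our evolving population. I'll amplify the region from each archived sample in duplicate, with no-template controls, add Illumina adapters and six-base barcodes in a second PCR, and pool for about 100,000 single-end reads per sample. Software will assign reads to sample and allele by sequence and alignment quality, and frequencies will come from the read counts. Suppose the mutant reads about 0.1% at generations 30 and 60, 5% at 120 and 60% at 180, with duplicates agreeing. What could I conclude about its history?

I see that 0.1% means about 100 reads, well above counting noise, so my question is what else could produce them. The polymerase copies the ancestral sequence through two PCRs and occasionally makes this very substitution. Heating damages bases, and the sequencer adds miscalls. Together these can give a particular wrong base at roughly 0.01–0.1% or more, depending on context. With only one base separating the alleles, an erroneous read aligns perfectly as mutant. Duplicates share that error rate, and no-template controls contain no ancestral DNA to miscopy.

The barcodes and pooling offer another route. Early samples sit alongside one that is 60% mutant, so if about one in 600 of their reads came from that sample through barcode errors, primer contamination or index swapping, I would get the whole signal. That is plausible, although barcode reads from the no-template controls could expose some of it.

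Then I check the trajectory. From 5% to 60%, the odds rise about 28-fold in sixty generations, giving a selection coefficient near 0.056 per generation. Assuming constant selection, I would expect roughly 0.2% at generation 60 and 0.04% at generation 30. The mutant could well have been there, but I would expect a fivefold rise, and the flat readings look more like background.

I could conclude that the mutation was present by generation 120 and in the majority by 180. I could not claim that it was detected at 30 or 60, was absent then, or lingered at 0.1%. I would run pure ancestor and 0.01–1% mutant mixtures through the same workflow and pool to measure the detection limit. Dating it earlier will probably need molecular identifiers with unique dual indexes, or allele-specific digital PCR, on enough early genomes.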